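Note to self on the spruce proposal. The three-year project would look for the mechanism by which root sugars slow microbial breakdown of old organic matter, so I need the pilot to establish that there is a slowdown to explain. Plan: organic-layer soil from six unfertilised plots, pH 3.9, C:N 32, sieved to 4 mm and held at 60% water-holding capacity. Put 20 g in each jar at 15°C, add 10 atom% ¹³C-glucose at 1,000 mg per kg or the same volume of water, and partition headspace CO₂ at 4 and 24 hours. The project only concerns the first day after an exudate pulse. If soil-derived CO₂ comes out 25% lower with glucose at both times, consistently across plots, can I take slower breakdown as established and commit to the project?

The isotope partition separates carbon from the added glucose from all other respired carbon. The unlabelled share includes old organic matter, but also microbial reserves, recycled biomass and solutes already available, so a fall in any of these would look the same.

Several possible artefacts are unconvincing. Carbonate and bicarbonate storage are negligible at pH 3.9. A 10 atom% label dwarfs natural isotopic variation and fractionation, and the water control matches the wetting. Oxygen shortage is unlikely at this moisture and temperature in a jar with ordinary headspace. Sieving affects both treatments, although it may enlarge the pool of readily available carbon. Nitrogen limitation at a C:N of 32 could affect the real response, but would not create a false measurement.

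Substitution within the microbes cannot be dismissed. The dose supplies about 400 mg of carbon per kg, and cells that take it up can burn it in place of their own unlabelled reserves or the soluble products they were already consuming. Unlabelled CO₂ would then fall while extracellular enzymes continued to break down old material at the same rate, with the spared carbon remaining in cells or solution. A reduction already present at four hours fits this well, because uptake and metabolism can switch within minutes, whereas enzymes already in the soil generally persist much longer. Agreement at 24 hours and across six plots would show that the effect is reproducible, but both explanations predict that. Restricting the project to the first day does not help, since that is when substitution is most likely to matter.

The result would therefore establish lower respiration of unlabelled carbon, and it is highly doubtful that it could establish slower breakdown, even though a real slowdown remains possible. The project should wait for a pilot that measures breakdown more directly over the same 24 hours, using isotope pool dilution in parallel jars to compare gross release of soluble products, such as amino acids, with and without glucose. A fall in that release would justify pursuing a mechanism, whereas an unchanged rate would leave the premise unsupported.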